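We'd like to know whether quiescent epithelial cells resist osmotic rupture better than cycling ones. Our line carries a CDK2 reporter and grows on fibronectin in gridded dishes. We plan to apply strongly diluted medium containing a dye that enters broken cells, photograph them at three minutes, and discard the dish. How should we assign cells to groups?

**Best answer:** You'll be comparing averages across a stress, and those can understate an effect if one group splits into subgroups with different fates. During two-day drug exposures, many cycling cells become quiescent and survive better, making the original groups look deceptively similar.

That requires time to change state. Cells enter quiescence over hours, by dividing into CDK2-low daughters or gradually losing activity. Your experiment ends in three minutes, so there will be no converted subgroup to blend in.

Use the state at treatment. Film the reporter overnight, mark each cell as quiescent or cycling just before changing the medium, and compare the proportions that admit dye, repeating with independent cultures.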